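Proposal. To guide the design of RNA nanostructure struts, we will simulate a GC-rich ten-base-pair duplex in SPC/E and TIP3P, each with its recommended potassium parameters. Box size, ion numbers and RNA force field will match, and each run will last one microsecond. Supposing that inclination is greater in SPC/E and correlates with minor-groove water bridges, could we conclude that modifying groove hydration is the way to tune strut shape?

Review. The comparison is named for one ingredient, but a second is replaced along with it. Whenever two things change together, the one in the label collects the credit for both, and a correlation within those same runs cannot divide it up.

Here the second ingredient is the potassium model. Its effect would be counted as hydration, exaggerating the role of water and perhaps sending the design effort to the wrong groove.

The conclusion would therefore not follow. The greater inclination in SPC/E comes mainly from its partner ion parameters, which put more K⁺ against the major groove and phosphates even at equal concentration. The evidence covers few runs, so the applicants should measure the share in their own duplex. I ask them to add SPC/E with the TIP3P ions, and TIP3P with the SPC/E ions, as diagnostic controls. In all four systems they should count cations within about 3.5 Å of the RNA and see whether binding and inclination both follow the ion set. Only the gap left after subtracting the average ion effect should be assigned to water.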